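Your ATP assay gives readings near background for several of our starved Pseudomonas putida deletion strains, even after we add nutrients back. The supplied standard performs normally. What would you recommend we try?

I'd suspect incomplete extraction first, since starved Pseudomonas can resist mild lysis and the standard only tests detection. Run these checks alongside growing and starved wild type:

1. Extract an aliquot in nine volumes of boiling 100 mM Tris, 4 mM EDTA, pH 7.75, for two minutes, then cool. If ATP recovery improves, switch extraction methods.
2. Spike finished extracts with ATP. Poor recovery suggests inhibition or degradation, so dilute tenfold and read promptly.
3. Plate for viable counts. If few cells survive, shorten starvation or concentrate to about 10⁸ viable cells per mL.
4. Refeed with 10 mM succinate and vigorous aeration, sampling at 5, 30 and 120 minutes to catch slow recovery.

If these checks pass and only wild type recovers, low ATP is probably a real phenotype.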